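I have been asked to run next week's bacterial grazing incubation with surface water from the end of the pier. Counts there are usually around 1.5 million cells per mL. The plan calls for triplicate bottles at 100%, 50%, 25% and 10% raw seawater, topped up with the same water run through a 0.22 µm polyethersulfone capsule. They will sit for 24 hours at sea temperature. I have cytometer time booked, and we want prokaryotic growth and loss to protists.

First I need to know what will really be in these bottles. The capsule will probably let through about a tenth of the prokaryotes, so the top-up water is itself a source of cells.

I will plan with N₀ = N × [D + (1 − D) × f], where N is the raw count, D is the raw fraction and f is passage. Taking f = 0.12, my three mixtures should start at 840,000, 510,000 and about 310,000 cells per mL. Simple proportions would give 750,000, 375,000 and 150,000.

That last bottle worries me most. It would start at twice its nominal density, and I would credit it with about 0.7 per day of growth that never happened. The raw bottles have no such error, so the fitted line would steepen and its intercept would rise.

My order of work will be as follows.

1. I will set the cytometer threshold to include dim, low nucleic acid cells, since those that pass are unusually small.

2. I will filter the full working volume through our capsule, then divide the filtrate count by the raw count to get f. The expected 0.09-0.15 rests on limited coastal evidence, so each batch gets its own measurement. I won't subtract the filtrate as a blank, because these are real cells.

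3. I will count every bottle immediately after mixing and compare it with the formula. These are the samples I cannot skip.

4. I will incubate filtrate alone to see whether its cells multiply.

5. I will calculate ln(Nₜ/N₀)/t from measured starting and final counts, then regress on D, because grazers still come only from raw water. The intercept gives growth, and the negative slope gives grazing.

In the write-up, I should mention that the dilute bottles will lean toward Pelagibacterales, small Actinobacteriota and Marine Group II archaea. If we need cleaner diluent, I can try 0.1 µm and recount.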